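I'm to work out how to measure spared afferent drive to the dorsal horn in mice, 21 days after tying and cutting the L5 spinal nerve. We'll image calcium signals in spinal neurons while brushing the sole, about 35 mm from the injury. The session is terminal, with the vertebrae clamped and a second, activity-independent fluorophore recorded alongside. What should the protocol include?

Movement is the usual fear in spinal imaging, but the clamps and reference channel let me limit and recognize it.

I'm less comfortable with the three weeks between making a disconnection and relying on it. Peripheral nerve repairs itself, and a downstream cell gives no sign of whether its input came by an untouched path or a rebuilt one. If L5 reaches the sole again, I'll count its signals as spared drive and overestimate what the intact nerves do.

In rats, L5 can grow around a tight ligature as a barely visible, translucent strand, with conduction from the sciatic nerve at two weeks and arrival in the paw at three to four. I don't know that our mice do this, so it remains a suspicion. Still, borrowing the rat's upper growth rate of 4 mm/day, 35 mm takes only about nine days. I can't plead lack of time.

I'll start with separate mice, operated on by the same surgeon. On day 21, I'll inspect the underside of the knot, then record from centrally cut filaments across most of the L5 dorsal root while stimulating the sciatic nerve and probing the sole. Sciatic responses would show a bypass, and skin responses would show that it reaches my test site.

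If it conducts, the protocol will include freeing the stump and cutting it and all regrowth at the old injury. I'll image before and after, since losing spontaneous L5 firing could itself alter the cord, and call the remaining responses spared only after confirming that sciatic shocks no longer activate the L5 root.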